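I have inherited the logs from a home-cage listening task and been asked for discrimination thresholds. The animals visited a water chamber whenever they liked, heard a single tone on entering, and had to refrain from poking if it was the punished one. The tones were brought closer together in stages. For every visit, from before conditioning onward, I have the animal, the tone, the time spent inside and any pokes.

If I rush and score every row, my thresholds will probably come out too high. An animal that just flits through never pokes, so I would be crediting it with a decision to withhold. On safe visits that means spurious false alarms, and d′ sinks.

How can I recognise those visits? I'll plot preconditioning durations with and without pokes, looking for a tight cluster of short, pokeless stays. If none stands out, I'll leave the data whole. If one does, I'll commit to a cutoff that covers it and almost no pokes, then drop everything beneath it for both tones alike. Long pokeless stays remain.

Next I need (pokeless visits + 0.5)/(visits + 1) per animal, stage and tone. The inverse normal score of the punished rate minus that of the safe rate gives d′, and its crossing of 1 gives my threshold.

Still, an animal might bolt because it recognised the punished tone, so I can't treat the filtered answer as truth. I'll check whether punished visits are dropped more often, whether hits collapse and whether shifting the cutoff matters. Both versions go in my report.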